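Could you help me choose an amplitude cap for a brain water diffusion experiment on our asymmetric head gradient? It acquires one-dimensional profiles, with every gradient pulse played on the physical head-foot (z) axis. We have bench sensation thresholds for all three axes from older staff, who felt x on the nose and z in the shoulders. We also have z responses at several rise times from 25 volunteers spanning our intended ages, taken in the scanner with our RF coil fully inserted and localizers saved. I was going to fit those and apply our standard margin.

Your plan is sound. The known trouble with these coils arises when a sequence drives the face-stimulating left-right axis under limits taken from the bench. That threshold rises especially steeply with age and footward placement, so older staff in unverified positions can make it look far too generous, even when the other axes transfer reasonably. Your sequence never pulses that axis, and you have direct scanner measurements for the one it uses. Go ahead as follows.

1. Assemble the scanner z data with one row per exposure, giving zero-to-peak amplitude G, zero-to-peak rise time τ, and whether it was felt. Leave in anyone who reached the hardware ceiling without noticing anything. You do not need the bench records for this fit.

2. Add each volunteer's age and the distance from glabella to isocenter on the saved localizer. Subtract the mean from each to obtain the covariates φₖ.

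3. Fit the logistic regression logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. Plot its predictions against the observed responses as you would for any fit.

4. Compute G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for your sequence's rise times, staying within the range you tested. Use the young end of your enrollment range and the deepest working position.

5. Apply your standard margin to that curve, bearing in mind that G50 itself is felt by half of people. Your cap is the lower of this value and the hardware limit.

6. Enter the cap through your usual safety approval, and ask participants to report sensations as you normally would.

There is no reason to delay this experiment for left-right testing, or to lower the z cap because of the nose sensations on the bench. Label the approved limit as applying to this z-only protocol, and start scheduling your participants.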